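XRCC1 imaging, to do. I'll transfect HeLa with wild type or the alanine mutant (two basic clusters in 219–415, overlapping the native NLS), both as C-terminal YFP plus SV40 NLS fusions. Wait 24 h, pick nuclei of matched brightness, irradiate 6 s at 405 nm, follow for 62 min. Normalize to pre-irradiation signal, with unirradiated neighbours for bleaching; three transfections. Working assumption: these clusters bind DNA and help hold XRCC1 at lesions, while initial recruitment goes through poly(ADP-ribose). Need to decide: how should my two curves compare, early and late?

If these curves were to mislead despite matched brightness and good bleaching correction, the likeliest hidden cause would lie in the constructs. Mutating the native NLS could impair import, but the SV40 NLS supplies that function, and matching nuclear brightness makes the starting pools comparable. The added NLS is itself basic and might conceivably replace the lost DNA contacts. However, one short, distant peptide would have to substitute for two clusters positioned within a binding region, which is unlikely.

The substitutions could also weaken poly(ADP-ribose) binding, since 219–415 includes BRCT1. That recognition depends mainly on a defined pocket in the folded domain, whereas the NLS lies in the preceding linker. A substantial defect is therefore unlikely and would reveal itself as a weaker initial rise.

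Finally, endogenous XRCC1 and repair partners could help hold the mutant at lesions, producing a false negative that the controls would miss. This would require indirect tethering to retain most of the fusion protein. Transiently expressed protein usually exceeds the endogenous pool, so a narrowed difference is more plausible than an abolished one.

On the working assumption, the curves should rise together over the first seconds to minutes and reach broadly similar peaks. They should then separate as poly(ADP-ribose) is degraded, with the mutant falling toward baseline sooner and wild type remaining enriched later in the 62 minutes. The plan can proceed as written, comparing the initial rise and the fraction of peak enrichment remaining at late times to distinguish recruitment from retention.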